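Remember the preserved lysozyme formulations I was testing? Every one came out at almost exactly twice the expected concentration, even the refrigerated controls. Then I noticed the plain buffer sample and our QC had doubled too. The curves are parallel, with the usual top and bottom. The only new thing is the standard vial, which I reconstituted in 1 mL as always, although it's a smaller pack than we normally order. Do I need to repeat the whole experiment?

Probably not. The smaller vial most likely contained half as much lysozyme, so reconstituting it in 1 mL made every standard half its assumed concentration. That would double every result, including the QC, while leaving the curve's shape and plateaus unchanged.

- Check the mass on the label or certificate against the old pack. If it is half, enter the true standard concentrations and refit your existing readings, which should halve the results.
- If the stated amount doesn't explain it, check the lot's assigned value and your dilution record, then run the new standard beside an old or independent one with the QC. A twofold dilution slip would look the same.

I am assuming that the plain buffer sample is lysozyme without preservative. If it is a true blank, it should still read below the quantitation limit, and any real signal there needs a separate look.

Accept the recalculated run if the QC falls within its usual range, and record the reason while keeping the original results. Comparisons with the refrigerated controls on the same run hold either way, because the common factor cancels. If you can't establish the standard's true concentration, just reassay retained samples against a fresh vial.

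For next time, write the reconstitution step as a target concentration so that pack size can't catch you out.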